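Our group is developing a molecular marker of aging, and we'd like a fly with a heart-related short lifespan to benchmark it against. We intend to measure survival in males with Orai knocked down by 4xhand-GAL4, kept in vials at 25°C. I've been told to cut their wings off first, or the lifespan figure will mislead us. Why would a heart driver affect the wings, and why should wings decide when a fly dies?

The effect is established, though its mechanism is unsettled. Knocking down Orai or Stim with this driver gives many adults blistered or torn wings, and carrying those wings causes much of the early death in males.

GAL4 acts wherever its enhancer is active. The likely culprits are the wing hearts, which pump hemolymph through the wings and are needed for their maturation. They express hand but not tinman, which fits with tinC-GAL4 sparing the wings. Flies with damaged wings may then die by getting stuck. Alternatively, knockdown in hemocytes or pericardial nephrocytes may add to the damage or leave flies too frail to cope with it.

Clipping removes the wing-dependent deaths either way, so your plan doesn't hinge on the answer. Take the wings off knockdown males and non-targeting RNAi controls on the day of eclosion, and expect to lose more than half of the deficit, with some 12 days left. Run identically clipped tinC-GAL4 groups alongside them. Benchmark your marker against the clipped curves, and call the model heart-related once the second driver also shows a deficit.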